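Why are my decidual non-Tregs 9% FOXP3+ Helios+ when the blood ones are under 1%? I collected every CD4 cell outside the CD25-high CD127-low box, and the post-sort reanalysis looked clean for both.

Most likely, your non-Treg gate includes real Tregs. In blood, CD25-high CD127-low captures most FOXP3+ Helios+ cells. In decidua, some express CD127, and others may have too little CD25, so collecting everything outside the box sweeps them up. Clean reanalysis only shows that the cells match the gates you drew.

CD127 may not be the problem in every preparation, so plot those 9% on CD25 against CD127, ideally also in an unsorted fixed aliquot. If they are CD25-high but CD127-positive, or hug the CD25 edge of the box, and have FOXP3 close to that of your sorted Tregs, the gate is the explanation.

If they are FOXP3-dim and scattered among the conventional cells, consider activation, which can induce both FOXP3 and Helios. Digested tissue also has higher background, so check the cutoff against a decidual FMO and CD8 cells. If CD25 looks weak across the whole sample, the digest may be stripping it. Put some blood cells through the same enzymes, and shorten the digest or use a cleaner collagenase if staining falls.

For the next sort, add CD26, which is low on Tregs and present on most conventional cells, and gate decidual Tregs as CD25-high CD26-low regardless of CD127. Give conventional cells their own CD25-low/intermediate gate, with a clear gap from the Treg box. Don't require them to be CD127-positive or PD-1-negative, which would exclude effectors. Collect the cells in between separately, and stain a little of all three fractions for FOXP3 and Helios to check purity and recovery. I'd aim for no more than about 2% double positives in the conventional fraction. Use a bright fluorochrome such as PE for CD25. For blood, keep your Treg box and take conventional cells as CD25-low CD127-positive.

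Should the double positives persist, TSDR methylation on sorted FOXP3+ cells is the best tiebreaker, because stable Tregs are demethylated and activated conventional cells largely aren't. Allow for X inactivation, which makes pure maternal Tregs read about half demethylated. Meanwhile, treat your existing fraction as only partly Treg-depleted, since it could show some suppression if used as a negative control.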